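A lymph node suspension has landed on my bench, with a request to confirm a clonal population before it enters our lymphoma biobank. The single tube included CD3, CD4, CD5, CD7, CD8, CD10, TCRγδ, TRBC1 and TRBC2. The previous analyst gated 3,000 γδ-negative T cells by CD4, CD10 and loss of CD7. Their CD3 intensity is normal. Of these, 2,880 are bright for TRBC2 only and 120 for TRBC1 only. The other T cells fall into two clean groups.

I can go straight to the ratio: 2,880 divided by 120 is 24. Restriction requires a TRBC2-to-TRBC1 value above 5.7 or below 0.18, so this population is clearly TRBC2-restricted.

Is there any reason to distrust that? False clone calls arise when TRBC1 is stained by itself and somebody takes a dim cluster as proof, although benign cells can produce the same appearance. I would have to leave such a result indeterminate. This tube already contained both antibodies, however, and each gated cell is bright for one of them. I am reading the isoform directly.

The routine requirements are met too. The population was chosen by its abnormal phenotype, 3,000 events far exceed the 200 I need, and the residual T cells provide a working internal control. With normal surface CD3 and strong isoform staining, I have no reason to spend cells on a cytoplasmic repeat.

I will record a CD4-positive, CD10-positive, CD7-negative population with 96% TRBC2 expression, supporting clonality, and proceed with banking. The lymphoma classification will come from the full pathology report.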